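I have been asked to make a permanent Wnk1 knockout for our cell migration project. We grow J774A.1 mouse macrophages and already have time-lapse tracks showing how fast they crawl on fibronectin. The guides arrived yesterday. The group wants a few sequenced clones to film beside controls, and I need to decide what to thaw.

J774A.1 cells have a working NLRP3 inflammasome, which WNK1 restrains. Nulls would probably die by pyroptosis during expansion, leaving me wild types and heterozygotes. Filming migration shouldn't require that pathway, so I'll edit immortalized macrophages lacking ASC, NLRP3 or caspase-1, expecting roughly one null per five clones. Controls and fresh baseline tracks will come from that same parent. Evidence for the barrier is limited, so I'll check my own yield. If we later need the inflammasome, I'll delete floxed Wnk1 with Cre and film promptly, without cloning.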